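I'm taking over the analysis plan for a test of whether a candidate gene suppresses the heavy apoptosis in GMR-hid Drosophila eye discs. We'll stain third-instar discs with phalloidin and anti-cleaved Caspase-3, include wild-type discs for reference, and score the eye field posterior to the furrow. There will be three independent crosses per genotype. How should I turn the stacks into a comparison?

One stain will be spanning both forced and ordinary death, and success with the former doesn't guarantee that it sees the latter. My wild-type discs could look emptier than they are. Caspase-3 can miss a band just anterior to the furrow that Dcp-1 reveals in some labs, though not in others, so anyone describing that baseline should check their own discs.

Could the band change my answer? It lies outside the region I'm scoring, and I'm comparing strongly induced death with and without the candidate. Caspase-3 is suited to that.

I'll keep the stain. On maximum projections I'll outline the posterior field and divide positive pixels by total pixels, using the same settings and threshold throughout. Then I'll average the discs within each cross and compare genotypes with crosses as the replicates.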